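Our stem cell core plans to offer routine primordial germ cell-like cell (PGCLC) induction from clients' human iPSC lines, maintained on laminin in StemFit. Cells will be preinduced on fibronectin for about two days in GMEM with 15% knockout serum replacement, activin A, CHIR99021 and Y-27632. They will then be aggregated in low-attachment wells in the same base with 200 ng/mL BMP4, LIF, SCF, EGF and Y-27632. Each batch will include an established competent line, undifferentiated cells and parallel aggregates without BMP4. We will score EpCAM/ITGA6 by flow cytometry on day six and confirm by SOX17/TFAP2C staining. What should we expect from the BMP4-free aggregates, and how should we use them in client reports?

The starting point is what each stage contributes. Activin A and CHIR99021 produce an incipient mesoderm-like state that is competent for germline specification. BMP signalling then drives the SOX17 and TFAP2C programme, while LIF, SCF and EGF mainly support survival and proliferation. Without BMP4, aggregates should still form, although they may be smaller or less healthy, and should contain few or no PGCLCs.

Endogenous BMP could undermine that expectation if it induced enough germ cells to make a competent line appear unresponsive. However, a short preinduction followed by aggregation in serum-free medium is unlikely to supply anything comparable to 200 ng/mL BMP4. An unusual line would also reveal itself through SOX17/TFAP2C double-positive cells in its own control.

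A more plausible source of error is the flow readout. Pluripotent cells also express EpCAM and ITGA6, so cells that linger in an undifferentiated state without BMP4 could enter the gate and be mistaken for spontaneous PGCLCs. The planned controls address this. Undifferentiated cells show where the overlap lies, the competent line locates the true population, and nuclear co-staining distinguishes PGCLCs from both residual pluripotent cells and SOX17-positive endoderm. Because the two conditions yield different cell mixtures, events in the BMP4-free gate do not represent a fixed background to subtract. Finally, inactive BMP4 could make a good client line look incompetent, but the reference line would fail in the same batch.

The risk of a misleading report is therefore low, and the service can proceed as planned. The BMP4-free aggregates should serve as each line's negative control, with essentially no SOX17/TFAP2C double-positive cells expected, even if some flow events appear. Reports should show their percentage beside the induced and reference values, and call induction successful when a distinct BMP4-dependent population is confirmed by staining.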